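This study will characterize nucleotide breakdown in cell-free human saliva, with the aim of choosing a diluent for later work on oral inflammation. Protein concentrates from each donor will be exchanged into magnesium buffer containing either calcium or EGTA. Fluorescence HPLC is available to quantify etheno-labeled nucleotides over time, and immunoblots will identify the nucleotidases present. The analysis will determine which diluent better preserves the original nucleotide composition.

ATP loss and ADP loss will be separate primary outcomes, each measured in reactions started with that substrate alone. We will calculate 100 × remaining substrate / total etheno-purines and compare entire time courses between diluents within donors.

Tests will be two-sided, because the dominant enzyme's known properties can mislead about direction. Among soluble bladder lamina propria enzymes, EGTA with magnesium quickens ATP breakdown yet prevents ADP breakdown, causing ADP to accumulate. Agreement between laboratories is incomplete, so the analyst must check both outcomes in saliva before calling either diluent protective.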